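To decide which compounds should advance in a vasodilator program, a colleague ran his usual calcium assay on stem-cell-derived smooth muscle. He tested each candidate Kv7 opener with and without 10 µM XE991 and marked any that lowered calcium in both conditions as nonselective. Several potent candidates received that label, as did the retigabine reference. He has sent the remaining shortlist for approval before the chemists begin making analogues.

Calcium falls in such wells whenever enough potassium current returns to repolarize the cells, and that can happen with blocker present. In 10 µM XE991, Kv7.5-containing channels still pass roughly half their current, which retigabine can enlarge to more than the untreated amount. It achieves very little with the more thoroughly blocked Kv7.4. If these cultures favor Kv7.5, the filter may have discarded his best on-target openers.

Approval should wait. He should determine subunit expression by qPCR and, most importantly, measure the depth of block by voltage clamp. For each rejected compound, he should divide the current regained on adding it by the current lost to XE991. A ratio of one means full restoration. A Kv7.4 line provides a useful contrast. He should then repeat the calcium assay under block confirmed to be almost complete, and flag compounds that remain active.

Experience varies across labs, and new openers may differ from retigabine, so this needs testing in his cells. Reinstated candidates will still need ordinary selectivity assays.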